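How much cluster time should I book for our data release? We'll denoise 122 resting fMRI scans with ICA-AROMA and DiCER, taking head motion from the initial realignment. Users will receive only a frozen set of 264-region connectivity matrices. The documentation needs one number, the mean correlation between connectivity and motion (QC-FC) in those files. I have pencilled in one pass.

Many would ask whether cleaning erases the motion that you need to measure, but your estimates precede denoising.

A subtler issue is that the number rests on one processing history, and may not carry over to another. A lineage's estimated age, for instance, can leave its error bars when the same DNA reads are reprocessed. Similarly, ICA-AROMA's random start shifts a whole cohort's QC-FC, and DiCER widens the shift, so rating the method takes the mean and range of about ten runs.

You, however, are describing the very files that people will download. A rerun might well score differently, but it would describe matrices that nobody receives. Book one pass, calculate QC-FC on the released matrices, and report it as theirs.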